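Complementation is meant to prove that a missing gene explains a bacterial mutant's defect. The gene is put back, often under a promoter switched on by sugar. In a sugar-metabolism mutant, however, the sugar alone can restore the trait, so comparing cultures with and without it may reward a gene that did nothing.

Lipid-protein nanodisks, used to carry a signaling protein to mouse blood progenitors, pose a similar problem. Empty disks can raise cell numbers, for unknown reasons, and a comparison with buffer assigns that growth to the cargo. Both controls remove an entire treatment when the claim concerns just one part.

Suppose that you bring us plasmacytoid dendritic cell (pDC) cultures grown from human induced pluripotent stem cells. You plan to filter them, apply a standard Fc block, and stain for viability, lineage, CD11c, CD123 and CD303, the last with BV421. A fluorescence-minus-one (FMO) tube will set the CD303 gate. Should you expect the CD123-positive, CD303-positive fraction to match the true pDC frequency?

Your FMO lacks the entire antibody, although your claim concerns only its antigen-binding site. Whatever the rest of a reagent does will then be scored as specific. Here the Fc region comes along as the sugar and the disk do, and any cells that capture it would push your frequency too high.

In cultures from cord blood CD34+ cells, CD303 staining of CD123-intermediate cells can be largely nonspecific, probably through the Fc receptor CD64. It can survive a conventional block and inflate counts severalfold. With your starting cells, this is a suspicion to test.

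We suggest splitting a sample among no block, your usual block, human IgG, TruStain FcX, and the last two together. Start with 2.5 µL of each blocker in 50 µL, titrating the IgG. Leave for 15 minutes at room temperature and stain without washing. If your cultures share the problem, the combination should nearly erase the intermediate cells' signal while sparing the CD123-high cells. Count the CD123-high cells that retain CD303.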